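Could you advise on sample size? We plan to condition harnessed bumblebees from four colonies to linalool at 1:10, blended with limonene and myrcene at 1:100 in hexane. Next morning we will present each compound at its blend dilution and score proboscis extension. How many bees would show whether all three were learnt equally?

Before counting bees, notice that equality would rest on an all-or-none response to strong stimulation. When a little activity gives nearly full output, large differences barely register. Cells that lose nine tenths of the receptor US28 keep about half their signal, probably because little receptor is needed to occupy the downstream machinery.

A faint memory might similarly suffice for extension, making your compounds look equally learnt even in a large sample. Testing at training concentrations can do this in honeybees, and I suspect it in bumblebees.

Pilot all three at 1:1000 as well, tenfold below your weakest training concentration, and confirm that separate bees can learn and discriminate them there. Dilute further if everything still matches the blend. Then calculate numbers from the pilot proportions, allowing at least 30 bees per blend.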